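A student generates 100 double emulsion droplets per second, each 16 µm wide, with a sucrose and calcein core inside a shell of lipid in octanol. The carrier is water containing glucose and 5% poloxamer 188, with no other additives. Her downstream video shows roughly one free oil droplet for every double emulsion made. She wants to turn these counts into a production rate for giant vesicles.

Each droplet becomes an intact vesicle, bursts, or keeps its oil cap. Call these fractions v, b and c, so v + b + c = 1. Both of the first two fates release oil. Her oil count therefore approximates 100(v + b) per second, whereas she wants 100v.

She cannot assume b is small. With no glycerol present, 5% poloxamer can destroy the membrane as octanol departs. This ruins nearly whole batches in some laboratories and spares others, and the difference is unexplained.

She must therefore measure v. In a short run with fluorescent lipid added, she should divide the number of uncapped, calcein-filled vesicles by the number of droplets generated.

If vesicles are scarce and dye has flooded the background, b dominates. Her first move is then to try 0.1% w/v poloxamer in the carrier and 0.02% in the core.

If c dominates afterward, she can try confined flow near 1 mm/s, more lipid or anionic lipid, or one minute at 2,000 × g. Those salt-free remedies rest on a single setup, so she should remeasure v each time.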